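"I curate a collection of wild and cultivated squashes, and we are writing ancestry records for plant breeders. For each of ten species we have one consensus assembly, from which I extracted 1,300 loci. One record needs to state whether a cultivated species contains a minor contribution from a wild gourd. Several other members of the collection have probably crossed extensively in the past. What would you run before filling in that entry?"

A rushed three-species answer could put "confirmed" in your record for an event that a wider analysis rejects. When each species contributes one sequence, bpp's conclusion about a few percent of ancestry can shift with both the species sampled and the other crosses modelled.

Get the ten-species jobs going first, on a fixed tree, with the loci randomly halved for speed and replication. Identify the extensive crosses, including ancestral and sister-lineage ones, by fitting both directions under `thetamodel = linked-msci`. While waiting, try several triplets and roughly five-species subsets containing the crossed lineages. Run those subsets and the whole collection twice, once with the crosses and once without.

Score each direction by B ≈ Prior(φ<ε)/Posterior(φ<ε), where φ is the introgression probability under a uniform prior. Use ε=0.01 and check 0.001. Values above 100 support the contribution, and values of 0.01 or less reject it.

Enter "supported" only if that holds across the board, including all ten species. Enter "unresolved" if results clash. The warning rests on a single event whose truth is unknown, so do not assume that the largest analysis wins.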